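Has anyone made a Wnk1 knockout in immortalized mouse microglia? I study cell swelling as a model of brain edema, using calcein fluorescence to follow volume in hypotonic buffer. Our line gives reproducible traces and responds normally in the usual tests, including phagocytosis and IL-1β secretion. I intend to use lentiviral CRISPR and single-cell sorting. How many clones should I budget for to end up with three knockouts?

Budget for about 40, but change the parent first, because that is likely to matter more than the number. In immortalized macrophages with a functional NLRP3 inflammasome, Wnk1 nulls seem to drop out. The likely reason is that unchecked ion loss triggers pyroptosis. Your IL-1β secretion suggests that your microglia could do the same.

Calcein measurements do not depend on that pathway. Knock out Nlrp3, Pycard (which encodes ASC) or Casp1, and make sure LPS plus nigericin no longer produces IL-1β release. Then introduce Cas9-GFP with Wnk1 exon 1 guides, sort, clone, and validate by sequencing and western blot.

In deficient macrophages, a reasonable planning figure is 20% nulls, so 40 clones would give around eight. Take your controls from the same modified parent, and add propidium iodide to the imaging buffer to exclude dying cells.

Be aware that the macrophage evidence is modest and may not carry over to microglia. You can find out by putting the same guides into both versions of your line and comparing editing efficiency and null recovery.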